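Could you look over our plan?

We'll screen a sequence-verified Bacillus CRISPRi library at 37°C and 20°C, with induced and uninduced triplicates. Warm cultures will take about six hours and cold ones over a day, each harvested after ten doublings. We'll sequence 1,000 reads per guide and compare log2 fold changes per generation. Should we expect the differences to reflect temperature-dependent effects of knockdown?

**Reply**

Most people would ask about counting noise, but your depth is ample for all except the most depleted guides.

The different durations do resemble a more awkward problem, in which a scaling rule is imposed and its error appears in the comparison. When screens cover different numbers of generations, depletion can scale nonlinearly, and dividing then produces false condition-specific hits. That is when one aligns strain doublings by cyclic LOESS and rebuilds the counts.

But this requires unequal generation numbers, and both your arms reach ten. You are dividing both by the same number, so nothing is being extrapolated between run lengths.

Yes, expect the usual reading to hold. Put the unaltered counts into DESeq2, with temperature, an induced/uninduced indicator and their interaction. Test that interaction with lfcThreshold=1, and call hits at adjusted P below 0.05.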